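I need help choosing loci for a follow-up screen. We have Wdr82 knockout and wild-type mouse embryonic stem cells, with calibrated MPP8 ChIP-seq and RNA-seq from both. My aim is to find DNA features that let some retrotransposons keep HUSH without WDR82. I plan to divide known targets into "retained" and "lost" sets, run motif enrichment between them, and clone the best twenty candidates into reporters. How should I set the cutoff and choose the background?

Most people would threshold the MPP8 fold change and call everything stable or rising "retained". That set is likely to fill with TRIM28-bound LTR elements such as IAPEz, where MPP8 can increase independently even as HUSH leaves. Your search could then return convincing motifs for KRAB zinc finger proteins, and you would build twenty reporters around the wrong complex. Fix the labels first.

1. Obtain TASOR ChIP-seq in both wild-type and knockout cells. TASOR defines HUSH, and a wild-type map alone cannot show retention. An endogenous tag avoids its troublesome antibodies. Obtain a TRIM28 map as well.

2. Take wild-type peaks carrying both TASOR and MPP8 as candidates, whether or not they have H3K9me3. Set MPP8-only peaks aside as controls.

3. Annotate each peak by TRIM28 occupancy, H3K9me3 and repeat family. Analyze LINE-1 and LTR elements separately.

4. Calculate log2(knockout/wild type) from normalized signal for each subunit. Call a locus retained only if TASOR stays clearly above background and its ratio is near or above zero across replicates. Use replicate scatter to set the tolerance.

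5. Put loci with falling TASOR in the lost set, even if MPP8 rises. Check whether TRIM28-bound MPP8-only controls also gain, which would point to binding outside HUSH.

6. Confirm subunit levels and association by immunoblot and co-immunoprecipitation, so that you know you are studying targeting. Check silencing with your RNA-seq and a LINE-1 ORF1 blot.

7. Run motif enrichment against lost loci matched for repeat family and TRIM28 status, and choose reporter candidates from that comparison.

Be prepared for the retained set to be small or empty. No general correction factor can turn your existing MPP8 ratios into HUSH ratios, so hold off on cloning until you have TASOR in both genotypes.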